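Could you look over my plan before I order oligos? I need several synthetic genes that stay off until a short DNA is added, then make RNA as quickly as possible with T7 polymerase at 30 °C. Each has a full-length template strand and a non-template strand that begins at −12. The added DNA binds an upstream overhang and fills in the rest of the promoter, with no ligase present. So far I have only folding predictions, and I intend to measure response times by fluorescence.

Your activator leaves its nick in the non-template strand, which is the slow placement. Expect responses to take about twice as long as with a template nick, even with perfect annealing. Folding predictions cannot reveal this.

Swap the roles. Run the non-template strand continuously from docking arm to gene end, stop the template strand at −12, and complete it with at least one equivalent of activator. This should approach intact-promoter speed. The evidence covers few designs, so first time one transcript in both layouts, including intact and unactivated controls.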